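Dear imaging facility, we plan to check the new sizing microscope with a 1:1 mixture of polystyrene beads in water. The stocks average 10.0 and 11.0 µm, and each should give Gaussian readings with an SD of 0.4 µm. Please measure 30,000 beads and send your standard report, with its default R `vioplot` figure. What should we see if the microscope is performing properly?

You would be judging an instrument through a display that has a resolution limit of its own. Whenever a display blurs nearby values together, the lost detail is easily blamed on the measurement.

Your stocks are 2.5 SD apart. At that spacing, expect our figure to show one bulge even from a faultless microscope, probably because `vioplot` smooths away the slight waist. You might then send good optics for repair.

Even with 30,000 beads, that bulge would not establish that the readings are unimodal. Ask us for the individual, unrounded diameters and run `diptest::dip.test` on them, where a small p-value argues against a single mode. Then plot them with `DataVisualizations::MDplot` and as a finely binned histogram. A working microscope should give two shallowly separated peaks in those plots, so base your acceptance check on them and the test.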